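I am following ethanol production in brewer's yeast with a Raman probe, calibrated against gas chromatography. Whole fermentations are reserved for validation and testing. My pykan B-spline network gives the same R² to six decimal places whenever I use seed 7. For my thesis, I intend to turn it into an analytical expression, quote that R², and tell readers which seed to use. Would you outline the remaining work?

Written that way, your thesis would credit the expression with the network's accuracy and promise that readers can regenerate it. Neither is assured. Conversion can choose different edge functions on identical reruns, sometimes ruining the predictions.

Extend the work to about ten seeds. Repeat at least three about six times apiece, including the poorest and whichever you will publish. Use both one session and fresh sessions, verify that the network stays the same, and save each expression as it appears.

On every run, feed the full calibration set through the pruned network right before converting. Then tune all constants together for about 200 steps without the sparsity penalty.

On validation fermentations, tabulate term count, both accuracies and fidelity: 1 − Σ(e − n)²/Σ(n − mean(n))², with e from the expression and n from the network. Fail anything under roughly 0.5. This weakly established limit only detects collapse, so also judge ethanol errors.

Commit to one expression, then test it. Print its coefficients, seed and own score, with medians, ranges and failure counts for reruns and different seeds separately.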